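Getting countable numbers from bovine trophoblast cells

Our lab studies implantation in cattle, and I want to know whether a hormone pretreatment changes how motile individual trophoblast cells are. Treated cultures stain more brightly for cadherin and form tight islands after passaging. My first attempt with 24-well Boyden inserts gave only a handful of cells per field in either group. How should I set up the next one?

Best answer: Most people would load more cells and wait another day. However, your treated cells sound stickier, and on a packed membrane they may cling together, making a gain in motility look like a loss.

Get your numbers by scoring entire membranes and using extra inserts. Keep to roughly 2 × 10⁴ cells each, and stop as soon as migration is countable, before either group clusters. Include 2 × 10⁵ inserts stopped at the same moment. Divide treated by untreated counts within each density. Should the ratios differ, present both, with the sparse one as your estimate of individual movement.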